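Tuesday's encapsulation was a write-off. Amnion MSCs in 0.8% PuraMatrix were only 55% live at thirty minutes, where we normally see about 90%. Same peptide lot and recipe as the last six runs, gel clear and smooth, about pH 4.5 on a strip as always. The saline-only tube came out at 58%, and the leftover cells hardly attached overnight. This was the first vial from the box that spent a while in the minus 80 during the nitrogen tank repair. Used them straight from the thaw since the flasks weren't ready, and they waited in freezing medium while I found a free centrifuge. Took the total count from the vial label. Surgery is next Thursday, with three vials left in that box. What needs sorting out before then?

The cells need sorting out, and the gel can stay as it is. With 58% live in saline and poor attachment, they were damaged before meeting the peptide. My first suspect is the wait in thawed freezing medium, compounded by having no recovery culture. The minus 80 spell comes next, especially if it lasted weeks or the box warmed during transfer.

Thaw one vial now, with the centrifuge booked and flasks ready. Warm it at 37 °C until a sliver of ice remains, immediately dilute dropwise into ten volumes of warm medium, and spin at 300 g for five minutes. Count total and live cells yourself, since the label says nothing about recovery, then plate at about 5,000 to 10,000 per cm². If you have a vial that stayed in nitrogen, thaw it alongside.

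Viability around 85% or better with good attachment next morning points to Tuesday's handling. Expand those cells and use them from culture for surgery. If they're poor despite a clean thaw, suspect the box and switch to unaffected stock. Ask around for some today, and keep the other two vials in reserve.

By Monday, check that the yield will cover every dose and run a small encapsulation with a saline control. If it isn't back near 90%, move the surgery.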